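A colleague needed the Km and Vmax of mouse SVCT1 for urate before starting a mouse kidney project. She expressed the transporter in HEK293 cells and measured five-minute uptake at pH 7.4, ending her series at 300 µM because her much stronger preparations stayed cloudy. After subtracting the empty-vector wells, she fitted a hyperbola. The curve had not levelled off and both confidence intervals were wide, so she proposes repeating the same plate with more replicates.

She should first compare uptake of 10 µM labelled urate at pH 7.4 and pH 10, because agreement would let her extend the series in alkaline buffer, where 1.5 mM is workable. Extra replicates at low concentrations mostly refine Vmax/Km and do little to separate the two constants.

She can expect agreement. Although about half of urate is dianion at pH 10, mouse SVCT1 keeps roughly its full uptake over five minutes. Marking it down for charge and cell stress would wrongly exclude a useful condition. The supporting evidence is small enough to hide modest changes, which is why she needs her own comparison.

She should use sodium-matched Krebs–Ringer, with 20 mM CAPS for pH 10, and subtract empty-vector clearance at each pH. Clearance is cellular counts per milligram per minute divided by counts per microlitre of medium. If the ratio is convincingly near one, uptake is linear and the cells are intact, she can run the whole series at pH 10, multiply clearance by concentration, and fit v = Vmax × S/(Km + S). Those constants belong to pH 10. Otherwise, she should report neutral clearance over the soluble range.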